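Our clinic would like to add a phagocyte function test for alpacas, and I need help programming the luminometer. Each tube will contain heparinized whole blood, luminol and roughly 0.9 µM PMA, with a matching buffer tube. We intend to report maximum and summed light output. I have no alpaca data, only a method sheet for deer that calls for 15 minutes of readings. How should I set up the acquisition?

Let alpaca curves set the duration. Program readings every 5 minutes for up to 120 minutes on blood from three or four animals, keeping the tubes warm and dark in between. Continue if any signal has yet to fall clearly.

The deer schedule may stop too early, which would lower both numbers you report. Horse whole blood at this dose takes around 50–60 minutes to peak, for reasons not yet established, and alpacas may or may not be similarly slow. Fix the routine stopping time comfortably beyond the latest peak you see.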